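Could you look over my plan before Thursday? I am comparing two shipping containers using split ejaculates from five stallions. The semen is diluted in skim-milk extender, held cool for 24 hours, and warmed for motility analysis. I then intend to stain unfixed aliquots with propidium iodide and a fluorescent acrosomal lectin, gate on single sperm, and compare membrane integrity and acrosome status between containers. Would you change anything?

Go ahead with live staining and your usual single-sperm gate.

That approach becomes misleading when motile sperm agglutinate head to head, as happens in capacitating media with albumin, bicarbonate and calcium. The gate then discards living cells selectively, and you would need to apply a fixable viability dye, fix, and break up the clumps. Your sperm are in milk-based extender and never undergo a capacitating incubation, so the single cells should represent the whole sample.

On Thursday, warm every sample for the same length of time and record total motility. Dilute the aliquots to a common concentration, stain them in the dark according to your routine, and keep the interval before acquisition constant. Set compensation and thresholds with unstained, single-stained and killed controls, taking care to exclude milk particles. Compare the containers within each ejaculate, treating stallion as the biological replicate.

Put motility beside membrane integrity in your report. Expect the intact percentage to be similar or higher, because some sperm stop swimming during cooling while keeping their membranes.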